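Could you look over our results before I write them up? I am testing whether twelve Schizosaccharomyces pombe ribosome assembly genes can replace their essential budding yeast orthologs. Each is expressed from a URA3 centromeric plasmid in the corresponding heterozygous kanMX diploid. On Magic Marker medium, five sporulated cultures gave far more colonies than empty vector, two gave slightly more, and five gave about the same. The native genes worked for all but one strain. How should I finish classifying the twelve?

Plan on dissecting tetrads for seven of them: the two borderline constructs and the five that matched vector. Selection plates can lose around a third of true replacements, including partial ones that may be hard to see among background colonies. Do this even where the native gene worked, since that says nothing about detecting weak rescue. Keep the strain whose control failed too, because plating can miss native rescue that tetrads reveal.

First, confirm that colonies from your five clear positives cannot grow on 5-FOA, and accept those that depend on the plasmid.

Next, sporulate the other seven alongside their vector and native controls. Dissect twenty tetrads apiece onto nonselective plates and leave them for about a week. Vector should yield two survivors at most. Look for tetrads with a third or fourth colony, even a minute one. Plasmid inheritance is incomplete, so do not insist on four.

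Then replica-plate. A spore counts as rescued if it resists G418, grows without uracil, and fails on 5-FOA. Also tally the Ura+ spores that are sensitive to G418, since their number approximates how many deletion spores inherited the plasmid. Dissect more until that tally is near fifteen.

Finally, classify each gene. Repeated rescued spores mean "complements," with "partial" added if they are consistently smaller than their native-gene counterparts. None, after enough tetrads and with a rescuing native control, means "does not complement." That verdict applies to your construct, as expression, targeting, or codons could be responsible. Write "unresolved" if the native gene fails in tetrads or deletion spores live with vector alone.

Give each assay its own column in the paper. Experience elsewhere is mixed and my one-third is a loose estimate, so check how often the assays disagree in your hands. Little is known about false positives either, which you could check by dissecting a couple of your five.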